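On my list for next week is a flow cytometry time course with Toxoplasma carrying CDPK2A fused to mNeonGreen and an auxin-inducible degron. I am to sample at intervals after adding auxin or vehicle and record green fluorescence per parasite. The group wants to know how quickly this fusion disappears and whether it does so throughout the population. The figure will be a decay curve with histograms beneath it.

Most people would simply follow fluorescence in auxin against a matched vehicle sample. Is there any reason to do more here?

This tag does cause trouble when the question concerns gliding. One such CDPK2A line already moves poorly in Matrigel and shows no further decline with auxin. For a motility comparison I would choose an HA degron and test it beside the untagged parent.

My readout, though, is the disappearance of the fusion itself. Depletion works even in the line whose gliding response is hidden, and I am making no claim about what the kinase does. A parental gliding assay would add nothing to the curve, and switching to HA would remove the signal I need.

I'll start with 500 µM IAA and sample over 3 hours, holding the cytometer settings constant. Nonfluorescent parasites will give me the background, which I'll subtract before dividing each auxin value by its vehicle value. The histograms will show whether a bright subpopulation remains. I'm keeping the mNeonGreen line and running the time course as planned.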